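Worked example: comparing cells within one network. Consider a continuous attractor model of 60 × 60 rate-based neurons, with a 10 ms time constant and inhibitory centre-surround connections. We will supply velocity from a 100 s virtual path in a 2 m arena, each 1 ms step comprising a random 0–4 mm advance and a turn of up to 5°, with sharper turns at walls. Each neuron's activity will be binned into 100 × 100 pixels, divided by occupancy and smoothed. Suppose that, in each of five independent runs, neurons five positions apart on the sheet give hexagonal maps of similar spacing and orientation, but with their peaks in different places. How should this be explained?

The signal begins as velocity. A mean advance of 2 mm per millisecond gives 2 m/s and about 200 m of travel. Centre-surround inhibition organises the sheet into a hexagonal lattice of activity bumps, and velocity slides this lattice across the neurons. Movement could be lost here if the network cannot follow a path much faster than a rat's. However, the animal travels only about 2 cm per time constant, the stepwise speed fluctuations average out, and sharp turns should cause only brief lags. Tracking errors would have to accumulate to a sizeable fraction of a grid period to matter, and they would then smear the maps, which are in fact hexagonal.

Activity is next assigned to 2 cm pixels, where short sampling could leave fields unrecorded. The path makes on the order of one crossing per pixel, so roughly a third or more of the pixels may be unvisited. Most gaps will be far smaller than a firing field. Dividing by occupancy removes dwell-time bias, and smoothing over visited pixels bridges the gaps at the cost of fine detail. All neurons also share the same path, pixels and smoothing, so these steps could nudge a peak but could not displace one cell's entire lattice relative to another's.

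The result is therefore the expected difference in spatial phase between cells reading one moving pattern. Spacing is shared because it is set by the lattice period and the velocity gain, and orientation is shared because there is only one lattice. A bump reaches a neuron five positions away only after the animal has moved a corresponding distance, so that neuron's map is a translated copy. Along a lattice axis, the shift is five divided by the bump spacing in neurons, expressed as a fraction of the grid period. Absolute phase and orientation may differ between runs, while this relationship holds within each.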